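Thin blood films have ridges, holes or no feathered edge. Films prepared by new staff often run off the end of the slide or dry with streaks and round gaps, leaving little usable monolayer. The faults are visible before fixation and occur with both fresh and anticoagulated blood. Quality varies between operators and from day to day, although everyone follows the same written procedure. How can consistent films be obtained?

The likeliest cause is variable spreading technique, especially too much blood, with greasy slides explaining the round holes. Supervised practice with standard materials usually fixes both.

1. Standardise the drop. Pipette 2 to 3 µl of well-mixed blood about 1 cm from the frosted end, since oversized drops run off before feathering.
2. Use clean slides, handled by the edges. If holes appear, clean with alcohol and dry with a lint-free cloth. Holes confined to one specimen suggest lipaemia.
3. Use a fresh, smooth spreader edge each time, because chips and dried blood cause streaks.
4. Hold the spreader at 30 to 45 degrees, back into the drop, let it spread almost across, then push in one light stroke. Hesitation and pressure make ridges. A steeper, faster stroke shortens the film, which helps with anaemic blood.
5. Spread immediately and air-dry quickly, using a fan on humid days. Use EDTA blood within about two hours.

To separate technique from materials, have a new and an experienced operator spread the same sample on both current and freshly cleaned slides, and see which the faults follow.

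Sign staff off after ten consecutive films covering about two thirds of the slide, with a feathered edge and usable monolayer, and keep examples at the bench. If variation persists, try a mechanical spreader.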